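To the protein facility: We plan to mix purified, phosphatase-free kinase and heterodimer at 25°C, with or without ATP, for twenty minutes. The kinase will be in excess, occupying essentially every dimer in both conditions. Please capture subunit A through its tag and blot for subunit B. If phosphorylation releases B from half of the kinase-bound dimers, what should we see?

Reply: Dephosphorylation during handling would be most people's concern, but your mixture contains no phosphatase.

You are sampling all the dimers to learn about those touching a kinase. Such averages understate a change whenever unaffected bystanders contribute much of the signal. In cells, for instance, Akt holds an estimated less than 1% of TSC1–TSC2 complexes. A subunit pulldown misses their remodeling, so one must pull down Akt and compare the subunits that accompany it.

Your tubes have essentially no bystanders. The fall in signal equals the fraction bound multiplied by the proportion of those that lose B, here about one times one half. Expect B/A to be roughly halved with ATP, which a blot can readily show. We will capture A as requested, blot for both subunits, and report B/A for each condition.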